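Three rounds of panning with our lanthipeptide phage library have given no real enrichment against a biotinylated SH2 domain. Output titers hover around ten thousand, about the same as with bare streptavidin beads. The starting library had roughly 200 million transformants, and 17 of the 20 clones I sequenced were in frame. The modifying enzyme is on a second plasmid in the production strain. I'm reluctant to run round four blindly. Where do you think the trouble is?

I'd suspect the target or peptide display first, since your library size and reading frames look fine. Hold off on round four.

First, check that the SH2 domain loads onto beads and then binds a known phosphopeptide. If not, remove free biotin or remake it with a single AviTag biotin.

Next, check display by blotting phage for the fusion, and modification by mass spectrometry of a soluble precursor from the same strain, keeping any tags, since they can affect processing. If either is poor, maintain selection for both plasmids, lower the temperature and induce the enzyme earlier. Confirm rings on phage too. Sec-exported N-terminal pIII fusions can escape modification, whereas the C-terminus stays with the cytoplasmic enzyme until assembly.

If those pass, binders may be rare or weak, because SH2 domains depend heavily on phosphotyrosine. Restart with 100-fold library coverage, about 500 nM target, streptavidin predepletion and three brief washes. Deep sequencing your existing outputs could also reveal enrichment that titers miss.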